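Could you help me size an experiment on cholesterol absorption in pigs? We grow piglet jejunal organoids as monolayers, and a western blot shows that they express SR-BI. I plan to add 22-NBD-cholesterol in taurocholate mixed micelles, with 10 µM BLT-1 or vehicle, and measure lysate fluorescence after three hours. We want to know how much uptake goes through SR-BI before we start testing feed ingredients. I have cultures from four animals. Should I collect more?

Check your tracer before collecting more animals, because it matters more than their number. In micelle-fed Caco-2 cells, BLT-1 leaves the 22-NBD-cholesterol signal at about the vehicle level, yet removes over 60% of 21-methylpyrenyl-cholesterol uptake. The NBD probe may enter passively, although that is unproven. If it behaves similarly in your monolayers, you could miss a large receptor contribution with any number of pigs.

1. Obtain the pyrene probe, or radiolabelled cholesterol, as your main tracer.

2. Give each fluorescent probe at 5 µM for three hours in lipid mixtures containing 2 or 5 mM taurocholate, near and above the threshold for mixed micelles. Taking Caco-2 as a guide, look for a rise of tenfold or more with pyrene. A weak rise suggests that a probe bypasses its carrier. Do not choose by brightness.

3. Wash with buffer containing 2 mM taurocholate and lyse in 0.5% SDS. Read against standards made in lysate, with excitation/emission at 330/400 nm for pyrene and 470/530 nm for NBD.

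4. Pilot 10 µM BLT-1 against vehicle with both probes in 5 mM taurocholate micelles. A drop in pyrene alone supports specific inhibition. If both drop, test whether the effect persists without SR-BI. If neither does, check the inhibitor's activity and receptor expression in those cultures.

5. Before calling NBD a passive control, also test its response to ezetimibe and to knockdown of SR-BI or NPC1L1. Its uptake can fall with 50–100 µM ezetimibe in Caco-2 cells and with SR-BI deletion in mouse macrophages, possibly through off-target or indirect effects.

6. Put the responsive tracer's mean treatment difference, and the standard deviation of those differences between animals, into a paired power calculation.

The evidence behind these expectations is narrow, and laboratories disagree about NBD, so let your own pilot decide whether they apply to pig cells.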